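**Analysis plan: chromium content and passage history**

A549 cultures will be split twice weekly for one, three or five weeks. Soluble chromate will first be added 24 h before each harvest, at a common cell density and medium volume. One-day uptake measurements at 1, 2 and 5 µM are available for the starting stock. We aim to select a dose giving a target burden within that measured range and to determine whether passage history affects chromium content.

The dose will be interpolated directly from the existing uptake curve. Such a curve can mislead when used to predict burdens after weeks of passaging in chromate, which may settle below the 24 h value. In this design, all passaging precedes the first addition of chromate. Every sample thus has a one-day exposure, and the one-day curve is the appropriate reference.

Intracellular concentration will be calculated by dividing the chromium in each digest by the total volume of the harvested cells, obtained from their count and mean volume. Background from untreated cultures of the same passage will be subtracted. Calibration standards will surround the digest concentration expected at the target burden.

The selected dose will be applied unchanged at all three harvests. Independently maintained culture series will serve as replicates, with duplicate digests averaged beforehand. Log concentration will be modelled with culture age as a factor and series as a block. We will report the later burdens as ratios to week one, with 95% confidence intervals, and interpret differences as changes in one-day accumulation.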